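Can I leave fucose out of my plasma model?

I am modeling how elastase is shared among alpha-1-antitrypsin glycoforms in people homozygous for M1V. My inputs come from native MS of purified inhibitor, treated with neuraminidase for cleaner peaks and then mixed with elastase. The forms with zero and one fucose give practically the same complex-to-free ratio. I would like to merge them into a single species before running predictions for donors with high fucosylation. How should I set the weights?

**Best answer:** Keep the two species separate, and take their weights from protein that still has its sialic acids. Your matching ratios are expected for desialylated M1V, but plasma inhibitor is sialylated, and in that state core fucose favors the elastase complex. The likely explanation, supported by simulation but unproven, is that the fucose steers the tips of the Asn271 glycan (precursor numbering) toward the reactive center loop. Neuraminidase leaves the fucose in place while eliminating its benefit, so merging would understate the fucosylated form's share.

Split your preparation, digest half completely, and give both halves an equal, substoichiometric amount of elastase. Choose resolved pairs 146 Da apart with otherwise identical composition. Divide complex by free intensity to get R, and compute F = R(one fucose)/R(no fucose) over three or more independent runs.

Use the untreated F as an empirical weight under those conditions, since it is not an equilibrium constant. Repeat the comparison before adding any other inhibitor or genotype. M3, for instance, lacks the fucose advantage even with its sialic acids present.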